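A primate pathologist would naturally assume that more bacterial material in the colon wall means a leakier gut. Yet healthy African green monkeys, with intact linings, stain as heavily as some chronically infected macaques, possibly because their immune cells retain the material.

Likewise, yeast that gain little volume before committing to division seem to have lost a brake on it. But gain depends on growth rate as well as time, so slow growers look hasty. Both scores respond to a second trait.

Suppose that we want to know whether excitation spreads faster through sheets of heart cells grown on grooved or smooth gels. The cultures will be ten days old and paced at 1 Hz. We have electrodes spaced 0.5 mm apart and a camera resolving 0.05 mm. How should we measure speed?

Speed is also a derived score, and whichever group has more of a second trait that raises it gains a false lead.

| Score | Intended property | Second trait |
|---|---|---|
| Staining | Leakage | Possibly retention |
| Volume gain | Waiting time | Growth rate |
| Wave speed | Propagation | Wavefront irregularity |

In mouse cortex, coarse sampling makes complex waves look straighter and faster, probably because differently oriented timing gradients cancel. This can reverse a ranking on identical grids. In heart cells it is only a suspicion, falling on whichever sheet has more irregular fronts.

Straight fronts on the electrodes cannot exclude it. Image both cultures, downsample stepwise from 0.05 to 0.5 mm, and detect waves afresh each time. Plot speed against spacing, and trust only a ranking that persists toward the fine end.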